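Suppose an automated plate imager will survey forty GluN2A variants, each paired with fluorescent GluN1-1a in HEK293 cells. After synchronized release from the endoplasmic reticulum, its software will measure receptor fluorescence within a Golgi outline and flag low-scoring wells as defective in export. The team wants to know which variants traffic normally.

**Why might normal wells be flagged?** In these cells, GluN1/GluN2A arrives at the surface within about an hour without measurably concentrating in the Golgi, so the software misses its export.

**What belongs on the first plate?** Outcomes vary from lab to lab, so test wild-type Golgi and surface signals at 0, 15, 30 and 60 minutes. Add GluN1/GluN3A to show that Golgi accumulation is detectable.

**Which score should be the default?** Stain an extracellular tag without permeabilizing at 60 minutes, and compare each variant's surface-to-total ratio with wild type's.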